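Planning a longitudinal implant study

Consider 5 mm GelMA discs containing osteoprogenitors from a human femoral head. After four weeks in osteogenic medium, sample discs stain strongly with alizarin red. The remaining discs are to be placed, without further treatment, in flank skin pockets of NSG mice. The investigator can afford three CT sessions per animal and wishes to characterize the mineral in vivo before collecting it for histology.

The sessions belong at weeks 1, 2 and 3, with collection immediately after the last. Although existing mineral might seem certain to seed more, these discs receive no osteoinductive factor. Their mineral can disappear, leaving little or none from about week 5. Monthly scanning could miss it almost entirely. If the study requires a lasting target, trabeculae or marrow, BMP-2 should be added at implantation.

For future batches, a supersaturated calcium and phosphate treatment during the first three days of induction improves early visibility. Every batch should be scanned before surgery, although a strong baseline does not predict persistence.

Because the window rests on sparse evidence, a small pilot should be scanned weekly through week 5, with a fixed threshold and a hydroxyapatite phantom. Mineral content is mineralized volume multiplied by mean mineral density, and retention is that content divided by the implant's baseline. The endpoint should precede any substantial decline, with mineral confirmed histologically. This schedule does not extend to bone defects, dense ceramics or constructs that deliver growth factors.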